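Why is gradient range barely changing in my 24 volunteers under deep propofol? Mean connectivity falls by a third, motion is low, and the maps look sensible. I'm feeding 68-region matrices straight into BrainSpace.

Most likely, your pipeline is discarding the change you expect it to detect. By default, BrainSpace keeps the strongest 10% of each row, only six or seven connections here, so weaker long-range connections affected by propofol may be excluded in both states. The usual normalised angle kernel also compresses differences in similarity. A cosine kernel or denser matrices can reveal contraction that these settings miss, though the gain is uncertain in humans.

For the next run, I would keep your 68 regions and use cosine, sparsity of 0.9 and alpha of 0.5 (alpha matters little), with equal frame counts in both states. Set the kernel explicitly and fix this as your main rerun beforehand. As sensitivity checks, run both kernels at sparsities of 0.9, 0.5 and 0.1. Sparse cosine graphs can fragment and inflate range, so if any is disconnected, lower sparsity for all scans. Compare states only within identical settings, check that the direction agrees, and report every variant's standardised effect, including your original.

Also consider these causes:

- Propofol may weaken connections roughly proportionally, which both kernels ignore. An awake matrix multiplied by 0.67 should give an unchanged range with the same random seed. Plot each person's propofol edges against their awake edges. A tight line through the origin supports simple weakening.
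- Scaling may be hiding the effect. Z-scoring or rescaling each gradient removes differences in spread. Use diffusion embedding, retain its eigenvalue scaling, and compare the eigenvalues too.
- You may be comparing different axes. Gradients can swap order between states, so compute ten, align them to one common reference using Procrustes without scaling, and check each person's correlation with that reference.
- Large regions blend networks, so ideally also re-extract with 200 to 400 Schaefer parcels.

Test the paired differences by sign flipping. With 24 people, you have about 80% power for a standardised paired effect of 0.6.

If range holds steady across settings, report its confidence interval alongside within-network and between-network connectivity from the unthresholded matrices. Weaker coupling with a largely preserved gradient is a legitimate result.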